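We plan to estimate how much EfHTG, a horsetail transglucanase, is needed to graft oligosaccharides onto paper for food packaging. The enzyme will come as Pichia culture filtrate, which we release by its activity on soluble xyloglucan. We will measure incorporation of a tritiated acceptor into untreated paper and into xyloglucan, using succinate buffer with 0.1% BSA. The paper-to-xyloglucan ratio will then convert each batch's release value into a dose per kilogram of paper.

The BSA level will be settled before any dose is calculated. EfHTG is much less active on paper in 0.1% BSA than at percent levels, while its activity on xyloglucan changes little. A conversion factor from the routine buffer could therefore call for far more enzyme than a BSA-rich mixture would need.

One batch will be assayed in triplicate on both donors at 0.1% and 3% (w/v) BSA. Each 20 µl reaction will contain enzyme, BSA, 0.1 M sodium succinate (pH 5.5) and 0.4–1.0 kBq of tritiated xyloglucan oligosaccharide. It will be applied to 20 mg of paper or include 0.5% xyloglucan, and will run for 24 hours at 20 °C. Heat-inactivated blanks will be subtracted.

If only paper activity rises, we will titrate BSA and try the lowest near-maximal level. If both activities rise, we will titrate both and follow the ratio. If paper activity does not rise, we will keep 0.1% and examine cellulose accessibility.

We will use one paper stock throughout and state every ratio and dose with its BSA concentration.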